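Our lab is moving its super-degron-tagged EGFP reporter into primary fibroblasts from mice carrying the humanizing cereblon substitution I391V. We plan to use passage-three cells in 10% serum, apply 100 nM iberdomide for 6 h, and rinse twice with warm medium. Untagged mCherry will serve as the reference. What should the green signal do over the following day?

You are planning to reverse a strong treatment in a system made more responsive to it. The less drug a cell needs, the more completely it must be removed, so any trace left behind could prolong the effect.

With wild-type mouse cereblon, 100 nM is already enough to spoil washout: EGFP increases at 3 h, only to decrease by 6 h. Another wash at 2 h reportedly leaves that unchanged. Retained drug is a plausible reason, but has not been demonstrated. Humanized cells can be 10–100 times more sensitive, so I expect deep depletion and suspect a relapsing or delayed recovery. I can't give you its timing in these cells. A lone early reading could overstate the recovery, while a later one could persuade you that the tag is poorly reversible.

The variable to adjust is the dose. Wild-type lines lose the reporter nearly as fast at 10 nM, then regain about 70% within 3 h and keep it to 24 h. For you, even 10 nM may be excessive, so take 0.03, 0.1, 0.3, 1 and 10 nM through the entire washout. Measure EGFP/mCherry against equally rinsed vehicle wells at 0, 3, 6 and 24 h. Adopt the smallest dose that depletes enough and leaves both later readings near or above the one at 3 h.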